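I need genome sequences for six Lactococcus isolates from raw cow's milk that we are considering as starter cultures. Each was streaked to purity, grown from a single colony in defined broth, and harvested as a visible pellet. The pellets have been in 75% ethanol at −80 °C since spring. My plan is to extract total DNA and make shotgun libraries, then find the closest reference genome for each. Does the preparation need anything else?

Your total DNA extraction is the right choice. Extra treatment matters when scarce bacteria are sequenced directly from milk, where the animal's cells supply nearly all the DNA. In that setting, selective host lysis is worth trying even after ethanol storage. Your pellets grew from purified colonies in defined broth, so they contain no cow cells. Depletion would have nothing to remove and could cost you bacterial DNA.

1. Thaw the tubes, spin down the cells, and draw off the ethanol completely.
2. Resuspend in your kit's buffer and use its Gram-positive lysis procedure, such as bead beating.
3. Purify and quantify the DNA, carrying an extraction blank alongside it.
4. Prepare libraries at the normal input and sequence to your usual isolate coverage.
5. Check identity and purity with Kraken2, following up unexpected hits with BLAST.

Then map each isolate's reads to the candidate references and select the one with the fewest SNPs per covered base. Nearly all your reads should come from the organism you want.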